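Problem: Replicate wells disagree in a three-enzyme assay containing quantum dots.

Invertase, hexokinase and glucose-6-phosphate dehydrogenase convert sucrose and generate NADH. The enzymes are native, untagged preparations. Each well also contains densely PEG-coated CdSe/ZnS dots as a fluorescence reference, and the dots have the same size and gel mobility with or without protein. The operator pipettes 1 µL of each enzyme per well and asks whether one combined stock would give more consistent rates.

Yes, use a master mix. Combining enzymes beforehand can cost flux when His6-tagged multimers bind ZnS surfaces and cross-link the particles. In those systems, adding enzymes in pathway order about 10 minutes apart can help, probably by setting which become neighbors, although results vary among labs and need a local comparison. These enzymes have no tags and leave the dots' size and mobility unchanged. No clusters are forming, so there is no arrangement for the loading order to influence.

The likely source of scatter is the three small transfers into each well.

1. Combine enough of all three enzymes for the plate in cold assay buffer, allowing about 10% extra.
2. Dilute the mix so that each well receives at least 10 µL, keeping the final concentrations unchanged.
3. Mix gently, dispense, and add the usual amount of dots.
4. Bring the plate to assay temperature and start with sucrose and cofactors.

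Check that replicate slopes now agree. If they still scatter, look for bubbles, evaporation at the plate edges and uneven start times.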